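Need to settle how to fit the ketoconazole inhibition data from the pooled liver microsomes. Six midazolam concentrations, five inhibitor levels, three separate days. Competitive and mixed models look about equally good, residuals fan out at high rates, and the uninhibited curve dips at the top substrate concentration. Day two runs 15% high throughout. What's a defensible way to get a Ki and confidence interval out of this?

Fit all unaveraged rates globally by nonlinear regression, with shared kinetic constants, a separate Vmax per day and a substrate inhibition term, as expected for midazolam 1'-hydroxylation. Log-transform both data and model to handle the fanning.

Make competitive inhibition primary unless the mixed model clearly wins an F test after those corrections. Report Ki with a 95% profile likelihood interval, plus each day's estimate, since the pooled interval can understate variation between days. As sensitivity checks, give the mixed estimate and a fit omitting the top substrate concentration and substrate inhibition term.

Ketoconazole binds both microsomes and CYP3A tightly, so call Ki apparent unless corrected for unbound fraction. If it approaches the CYP3A concentration, use a tight-binding equation or confirm at lower microsomal protein.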